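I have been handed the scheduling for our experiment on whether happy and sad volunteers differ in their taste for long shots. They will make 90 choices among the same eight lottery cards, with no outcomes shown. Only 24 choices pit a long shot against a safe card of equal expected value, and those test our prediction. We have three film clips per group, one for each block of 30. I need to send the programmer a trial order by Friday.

My instinct is eight critical choices per block, but later clips could restore the ratings while the effect on choosing keeps shrinking. An even split might lose a third to a half of the difference, requiring roughly two to three times the volunteers.

So I will put all 24 in block one with six essential fillers, move everything else later, and preregister that block's group contrast. Evidence on how fast the effect fades is thin, so I will plot our pilot's choice differences by block. Good mood ratings won't settle it.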